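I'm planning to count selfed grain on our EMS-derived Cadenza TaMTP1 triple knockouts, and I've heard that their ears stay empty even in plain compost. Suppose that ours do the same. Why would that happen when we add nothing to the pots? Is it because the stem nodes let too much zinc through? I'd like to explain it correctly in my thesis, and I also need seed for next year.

Expect empty ears. Complete loss of MTP1 makes these plants sterile, and excess zinc does the damage. In ordinary compost, their anthers and carpels accumulate roughly triple the normal zinc. The pollen lacks starch and cannot germinate, while the stigmas develop poorly and wild-type pollen gives no seed.

Your node explanation is plausible but unproven. The nodes may stop holding zinc back from the ear, or storage may fail inside the flowers themselves. In your thesis, state zinc toxicity as the cause and offer those two sites as possibilities.

The remedy works whichever is right, although merely moving to soil with half the zinc gives no selfed seed. Genotype young plants, wash the compost from their roots, and pot them in equal volumes of sand and perlite beside wild-type siblings. Make a feed of 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, pH 5.8. This restores normal seed set, so apply it three times weekly until maturity.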